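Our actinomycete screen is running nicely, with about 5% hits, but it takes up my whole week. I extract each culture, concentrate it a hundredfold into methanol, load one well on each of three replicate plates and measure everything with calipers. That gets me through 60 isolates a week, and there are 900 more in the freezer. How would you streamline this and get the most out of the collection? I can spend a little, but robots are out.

I'd stop extracting everything and screen agar plugs first. Grow isolates on two contrasting media, such as ISP2 and soy flour mannitol, for 7 to 10 days, then place 6 mm plugs on indicator lawns, about 16 per square plate with an antibiotic control. Test once, photograph, and score by eye. Save extraction, triplicates and calipers for hits.

First run 20 to 30 previously tested isolates, including your weakest hits, because plugs can miss activity that needs concentrating or liquid culture. If they miss too many, use 24-well deep-well cultures with small extractions and a multichannel pipette.

Load extracts neat, 1:10 and 1:100, one well each, since a hydrophobic peptide can give a zone when dilute yet none when concentrated. Whether crude extracts do this is uncertain, so check by diluting some old negatives.

Staggered batches of 150 to 200 a week should finish the collection in about six weeks, yielding perhaps 45 hits. Check those by LC-MS for known compounds before scaling up.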